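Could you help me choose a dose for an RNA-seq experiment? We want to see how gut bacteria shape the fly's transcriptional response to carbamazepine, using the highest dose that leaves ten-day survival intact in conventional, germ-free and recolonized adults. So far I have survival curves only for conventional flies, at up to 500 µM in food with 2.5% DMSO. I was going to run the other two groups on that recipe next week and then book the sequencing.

Rebuild the dose series at 0.25% DMSO or less, and rerun all three groups before choosing a dose. Your present solvent level can kill germ-free adults even though conventional flies tolerate it. You could find no acceptable dose, or end up sequencing flies that are dying from the vehicle. Extra solvent-free vials would diagnose this, but you would still have to start over.

At 0.25%, your 500 µM dose requires a 200 mM stock, added at 250 µL per 100 mL of food. Check that it dissolves completely before filtering. If it does not, reduce the top dose or disperse the drug directly in the food.

Begin with a ten-day pilot of vehicle versus solvent-free food in each microbial condition, scoring males and females separately. Include the recolonized flies, since restoring bacteria may not restore tolerance. No safe threshold has been established, so reduce DMSO for everyone if any group suffers.

Keep both controls in the dose series. Then sequence at the highest dose where every group survives about as well as its own vehicle control.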